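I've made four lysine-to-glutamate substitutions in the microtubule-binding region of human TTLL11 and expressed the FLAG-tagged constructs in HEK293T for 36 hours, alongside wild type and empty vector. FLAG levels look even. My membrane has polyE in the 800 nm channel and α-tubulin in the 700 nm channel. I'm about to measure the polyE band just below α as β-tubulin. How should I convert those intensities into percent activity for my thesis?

Hold off until you have probed with a β-tubulin antibody. In these cells, the polyE band just below α can be an unidentified TTLL11 substrate, with β lower still. It stays glutamylated when microtubule binding is disrupted, so your substitutions could look harmless even if they severely reduce tubulin modification. Your vector lane cannot correct for something TTLL11 makes.

1. Overlay polyE with both tubulin stains and outline α, the middle band and β individually. If they merge, repeat with less lysate and a longer run on a tubulin-resolving gel.
2. Include E441G and I594W in your next transfection. E441G should resemble empty vector, while I594W should lose tubulin signal but preserve the middle band. This checks a pattern so far supported only qualitatively.
3. Divide polyE at the confirmed β position by total tubulin to obtain R. Percent activity is 100 × (R_mutant − R_empty)/(R_wild-type − R_empty).
4. Plot the middle band separately in your thesis, and confirm your key mutant using purified enzyme and microtubules.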